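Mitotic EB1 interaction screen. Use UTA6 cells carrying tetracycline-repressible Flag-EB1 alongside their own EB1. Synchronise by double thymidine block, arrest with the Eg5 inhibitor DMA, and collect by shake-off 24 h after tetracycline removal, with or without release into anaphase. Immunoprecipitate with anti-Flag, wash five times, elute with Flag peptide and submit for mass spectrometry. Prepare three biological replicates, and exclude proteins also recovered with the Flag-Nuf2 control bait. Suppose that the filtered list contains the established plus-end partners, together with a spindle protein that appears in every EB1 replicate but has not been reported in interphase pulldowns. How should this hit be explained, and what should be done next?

The first thing to weigh is whether excess Flag-EB1 could create the interaction. Native EB1 is present at very roughly a few hundred nanomolar, and it prefers growing ends to the lattice by around an order of magnitude. Extensive wall coating would probably require micromolar levels. A day of induction could give some excess, but nothing here indicates that much. Moreover, cold lysis and dilution disassemble most microtubules within minutes, so merely sharing a wall should not carry a protein through five washes and peptide elution. Excess bait could enrich a weak partner, but that would usually still reflect real binding. Recovery of the established partners is reassuring, and the Nuf2 filter argues against tag binding or general stickiness.

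The other risk is reading too much into its absence from interphase reports. Mitotic cells make up roughly 3–5% of an asynchronous culture and most of a shake-off, an enrichment of around twentyfold. That could easily reveal a partner missed before, although differences in detection depth could too.

The best explanation is that this is a real mitotic EB1-associated protein, bound directly or through a complex, with mitotic specificity still to be shown. Next, confirm it by reciprocal immunoprecipitation of endogenous proteins, comparing mitotic and interphase cells with matched inputs. Image it at spindle plus-ends, checking Flag-EB1 comets and expression level alongside. Then look for an SxIP motif in a disordered region, and test whether mutating it abolishes binding to purified EB1 and plus-end localisation.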